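Anyone assaying a polymer-building enzyme would assume that longer products leave an ion-exchange column later. But I read that when neutral sugars and charged units are added alternately, their effects on short chains can cancel. Product hides under the starting material until a dense gel separates them.

Something similar can happen with fungal extracts. On a chromatography plate, another metabolite can travel exactly as far as the plant hormone auxin. Its colour and its response to the hormone's precursor expose it. In both cases, one position holds more than its label admits.

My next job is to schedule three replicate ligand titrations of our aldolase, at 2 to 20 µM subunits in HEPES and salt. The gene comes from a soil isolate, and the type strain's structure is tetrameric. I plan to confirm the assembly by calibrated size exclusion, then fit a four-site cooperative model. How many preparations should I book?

I can't settle that while the model rests on a position too. My tetramer peak would be like the supposedly unchanged starting material: extra subunits move it earlier, while compactness or dissociation on dilution moves it later. If those offset, every replicate could agree and I would still fit too few sites.

A whole-number ratio that matches the crystal can conceal a hexamer, and a single strain-specific cysteine can cause such a change. I don't know that ours has one, so I'll compare sequences and run reducing and nonreducing gels first. Then I'll spend one pilot preparation on native mass spectrometry at 2, 6 and 20 µM, cross-checked by light scattering in the titration buffer. If disulfides appear, I'll repeat with DTT. I'll book the replicates once I know which species to model.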